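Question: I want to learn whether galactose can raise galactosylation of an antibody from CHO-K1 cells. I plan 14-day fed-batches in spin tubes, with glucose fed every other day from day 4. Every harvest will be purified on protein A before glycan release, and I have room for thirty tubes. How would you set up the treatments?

Best answer: People often worry about host-cell glycoproteins muddying the profile, but your protein A step deals with that. The harder choice comes from testing a building block in cells that already get a large, regular supply of a close relative. A modest extra dose can do very little under those conditions, perhaps because proportion matters more than concentration. If you simply spike galactose into tubes receiving all their glucose, you may underestimate it and decide that your clone doesn't respond.

Dose it as a fraction of total fed sugar, since replacement can reveal effects that boluses miss. If S is your usual glucose per feed and f is the fraction replaced, give f × S of galactose and (1 − f) × S of glucose at every feed. Try 0, 10, 21, 42 and 83%, stating whether you mean mass or moles. Watch glucose, viability and osmolality.

Not every lab sees this advantage, and competition with glucose is unproven. Test it with tubes given matching galactose doses and timing on top of full glucose. Then take the lowest fraction that gives a useful shift at acceptable titer.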